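A virologist would naturally assume that Gag, a structural protein, pellets from filtered culture fluid because it has formed non-infectious virus-like particles. Yet a mutant that builds no recognisable particles can give a strong band, probably because clumps of it leave the cell on scraps of membrane that sediment too.

Calipers on a mouse's cheek invite a similar mistake. Their jaws enclose muscle as well as tumor, so a nearly tumor-free animal can be assigned a respectable volume, and groups with matching readings can carry different burdens.

Each measurement is named for one contributor but collects several. The scarcer that contributor is, the less the number says about it.

**Exercise**

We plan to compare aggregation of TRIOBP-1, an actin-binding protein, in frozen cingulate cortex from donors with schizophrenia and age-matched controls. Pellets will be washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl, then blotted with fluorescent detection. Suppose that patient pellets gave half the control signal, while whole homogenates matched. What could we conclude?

**Solution**

This pellet also admits more than its name implies. Aggregates correspond to the true particles or the tumor. Working TRIOBP-1, probably held on the actin that survives these washes, corresponds to the membrane-borne Gag or the muscle. The band therefore probably overstates aggregation. The analogies cannot say which group will read higher, but limited evidence on TRIOBP-1 shows that the band can halve where aggregates are more common.

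Conclude only that cytoskeleton-bound protein may have been lost. Aggregation is unresolved and could be increased.

Imaging rescues the other two measurements, whereas this one needs harsher extraction. Working cold, extract twice with 0.5% Triton, wash twice in 1.6 M sucrose with Triton, digest for 16 hours with DNase I in 1 M NaCl, and wash twice in 0.5% sarkosyl. Compare the groups only after pilot pellets show no detectable actin while retaining a known aggregate.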